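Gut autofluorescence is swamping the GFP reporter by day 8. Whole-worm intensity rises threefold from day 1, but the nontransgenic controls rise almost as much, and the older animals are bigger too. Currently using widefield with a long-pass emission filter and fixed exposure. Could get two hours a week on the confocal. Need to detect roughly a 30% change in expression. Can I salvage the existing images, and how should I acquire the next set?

The existing images probably can't resolve a 30% change in whole-worm signal, but regions away from the gut may be usable. In unsaturated images, subtract camera background, measure mean intensity in a fixed anatomical region, and subtract the mean of age-matched nontransgenic controls. This also limits the size effect. If the confidence interval can't distinguish a 30% change from none, treat them as pilot data.

For the next set, I'd stay on widefield and change the filter.

1. Fit a narrow emission bandpass, around 510/20 nm, because your long-pass collects much of the gut's broad yellow emission.
2. Measure the expressing tissue, outlining it in brightfield. Keep exposure and illumination fixed, and image a fluorescent reference slide each session.
3. Start with 30 worms per group in three independent cohorts, with nontransgenic controls at every age. Image promptly and exclude dying animals, whose autofluorescence surges.
4. If the reporter is intestinal, add an autofluorescence channel with the same excitation and emission around 600 nm. Use controls at each age to scale it for subtraction.

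Spend your first confocal session checking day 8 reporter and control worms at 488 nm, collecting 500 to 530 nm. If widefield still can't separate them, use confocal spectral unmixing, if available, with nontransgenic worms as the background reference. An anti-GFP western normalized to total protein is the fallback that avoids autofluorescence entirely.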